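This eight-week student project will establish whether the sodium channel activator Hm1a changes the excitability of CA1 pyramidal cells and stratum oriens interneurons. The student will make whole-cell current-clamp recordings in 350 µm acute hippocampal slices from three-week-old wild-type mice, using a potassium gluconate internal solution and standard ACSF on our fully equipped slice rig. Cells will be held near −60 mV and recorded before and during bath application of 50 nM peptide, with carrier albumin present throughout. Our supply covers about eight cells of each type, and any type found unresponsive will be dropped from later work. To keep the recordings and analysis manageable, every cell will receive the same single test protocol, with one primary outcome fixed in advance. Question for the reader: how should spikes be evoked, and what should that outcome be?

Our natural choice is somatic current steps with spike count as the outcome. Since a negative result removes a cell type for good, we should ask what that could miss. Hm1a slows inactivation of Nav1.1, so we need a test in which extra sodium current can change the answer. Peptide loss on tubing is already limited by albumin, and having albumin throughout keeps it from confounding the comparison.

Would strong steps work? Healthy wild-type interneurons may already have enough sodium current to fire near their ceiling. Weak steps leave more room, but still mainly test the soma and nearby axon. Natural input also passes through dendrites, where sodium channels can amplify synaptic potentials. We therefore risk discarding a cell type, particularly pyramidal cells with their lower Nav1.1 expression, whose response to input does change. Synaptic stimulation near threshold tests both amplification and spike initiation.

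That choice lets other things change between baseline and peptide, because the bath reaches the whole slice. Stronger inhibition could hide a pyramidal response, so we should block GABA receptors throughout, with CA3 cut away to limit bursting. Presynaptic recruitment could also increase, so a positive result would not locate the effect in the recorded cell. Later work can resolve that, whereas it cannot rescue a dropped cell type. Finally, peptide always comes later, when dialysis or synaptic drift may have altered firing. A few interleaved vehicle-only recordings will measure that without using any peptide.

Let's evoke spikes synaptically, stimulating each cell's excitatory afferents with one short train, say five pulses at 20 Hz every 20 seconds. We'll set the intensity so that about a third of baseline stimuli produce a spike, then leave it fixed. Our primary outcome is the within-cell change in spike probability per stimulus. I'm moderately confident that this is the safer screen, though eight cells can miss a small effect.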